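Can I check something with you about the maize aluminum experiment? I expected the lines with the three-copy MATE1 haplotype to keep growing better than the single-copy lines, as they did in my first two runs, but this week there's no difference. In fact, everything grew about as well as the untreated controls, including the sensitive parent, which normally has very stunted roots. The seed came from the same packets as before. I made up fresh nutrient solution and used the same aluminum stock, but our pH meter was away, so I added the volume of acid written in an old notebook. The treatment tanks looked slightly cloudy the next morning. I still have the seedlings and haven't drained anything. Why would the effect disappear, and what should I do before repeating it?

Your pH was almost certainly too high. Above about pH 5, toxic Al3+ gives way to aluminum hydroxide, which would explain both the cloudiness and the healthy sensitive parent. This run tells you nothing against MATE1.

Before draining anything, measure the tanks with a calibrated meter.

- If they read above about 4.5, the acid was insufficient. Make fresh solution, acidify before adding aluminum, then adjust to 4.0 to 4.2, controls included. Avoid correcting with strong base, which precipitates aluminum locally.
- If they read near 4, check your recipe for excess phosphate, which also precipitates aluminum. Return to the concentration used in your successful runs, usually below about 50 µM.
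- If both are right, look for sediment in the aluminum stock and remake it.

Before the full repeat, test about ten seedlings of each parent with and without your usual aluminum dose. Measure roots at the start and after 24 and 48 hours, checking pH daily. The solution should stay clear and the sensitive parent should slow markedly. If it doesn't, run a small dose series with fresh reagents.

Your existing seedlings will do for that pilot, preferably the untreated ones, but germinate new seed for the real comparison because age and prior exposure affect the response.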